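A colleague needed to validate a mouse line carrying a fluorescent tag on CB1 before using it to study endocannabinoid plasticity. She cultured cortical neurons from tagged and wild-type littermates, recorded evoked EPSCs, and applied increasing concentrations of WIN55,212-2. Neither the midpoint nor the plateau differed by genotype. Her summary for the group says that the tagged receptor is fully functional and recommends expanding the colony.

**Review:** The recordings establish only that WIN still works. An agonist this efficacious probably needs just a fraction of the receptor pool, so its whole curve can look normal while responses to endocannabinoids are severely compromised.

Before breeding more mice, she should compare genotypes using endogenous and partial agonists. That means 2-AG from about 0.1 to 10 µM, adjusted to reach saturation, and THC from about 0.01 to 1 µM. One stimulus every ten seconds, for WIN as well, avoids understating partial agonist effects. She should express inhibition as 100 × (1 − drug amplitude/baseline amplitude), then compare logistic midpoints and plateaus, using two-way ANOVA at shared doses for responses too small to fit.

Losses with both ligands would indicate impaired signaling without proving lower expression. Matching curves would support her claim at excitatory terminals, with inhibitory terminals still to be examined.

Reports of such hidden deficits are few and conflicting, and may not extend to tagged receptors. These recordings let her check directly.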